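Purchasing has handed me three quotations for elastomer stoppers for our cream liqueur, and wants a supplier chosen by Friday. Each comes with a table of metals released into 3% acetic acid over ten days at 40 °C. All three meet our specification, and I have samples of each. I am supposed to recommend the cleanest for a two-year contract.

We should postpone signing until all three stoppers have also spent ten days at 40 °C in 50% ethanol. That liquid is relevant to dairy and alcohol, and it can draw out far more lead or nickel than acid does. Because lead can differ a hundredfold in one formulation and hardly at all in another, my apparent winner could fail, and no correction factor will rescue these tables. I will order replicates and blanks in both liquids, take each metal's higher value, and rank only the suppliers that still meet every limit.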